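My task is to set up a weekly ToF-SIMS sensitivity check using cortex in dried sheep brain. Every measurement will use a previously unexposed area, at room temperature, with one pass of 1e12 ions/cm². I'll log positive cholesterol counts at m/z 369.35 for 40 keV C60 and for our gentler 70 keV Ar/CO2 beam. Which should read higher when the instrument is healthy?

Beam damage won't build up over the weeks, because no area is reused.

The catch is that I'm tempted to predict a total from a proportion. Gentleness describes the share of ions that stay unbroken, and leaves open how many are produced. If I wrote the higher expectation against Ar/CO2, a working source could fail my check, and we'd hunt for a nonexistent fault.

In this tissue and polarity, I should expect C60 to read higher, extra fragments notwithstanding. It may simply eject more. Ar/CO2 can leave grey matter nearly dark, and so can C60 in some labs, which would make a poor benchmark. To establish that my cortex gives a usable signal, I'll first image spare tissue with water clusters, about 20,000 molecules at 70 keV. Then I'll measure five cortical and five callosal areas per beam at matched dose, giving each its own baseline and importing none from films or negative mode.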